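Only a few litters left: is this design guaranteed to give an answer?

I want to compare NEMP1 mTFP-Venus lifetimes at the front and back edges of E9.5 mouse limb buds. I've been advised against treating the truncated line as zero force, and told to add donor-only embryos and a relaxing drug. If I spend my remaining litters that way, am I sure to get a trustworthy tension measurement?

Those additions work for demonstrating FRET and a response to relaxation in this system, even with a reversed baseline. They give relative tension only, so you won't recover a true zero or a force in piconewtons.

You do need them. Most truncated controls read shorter than their sensors, but in mouse limb bud the NEMP1 and nesprin-2G sensors read shorter than their controls, then shorten further when contractility is blocked. That order alone shows neither failure nor compression. Its cause is unsettled. The controls may be held partly stretched, or the full-length proteins may gain FRET through orientation or clustering, in which case a change in clustering could pass for a change in tension.

Here is the procedure.

1. Collect sensor, truncated and donor-only embryos for imaging under the same conditions. The donor-only lifetime is your zero-FRET value, and efficiency is 1 − τ(sample)/τ(donor-only).
2. Put sensor and truncated embryos into roller culture for 1 h with either vehicle or 5 µM Y-27632. Protect these groups when allocating litters, because they establish force dependence.
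3. Fit each whole field with a bi-exponential convolved with a Gaussian instrument response, using Poisson likelihood. This separates the very fast initial decay, probably autofluorescence. Use one exponential if that suffices.
4. Fix the instrument response and any fast lifetime, then fit individual nuclei.
5. Compare means. A functioning sensor needn't have a wider distribution than its control.
6. Check that the truncated protein localises like the sensor and reads the same at both edges. That backs up a regional difference, although a reversed control can pass both checks.
7. Examine the drug response. No movement in either construct, or the same movement in both, would not yet justify a tension claim.

Expect the sensor to start below the control and to be the only one that drops. With that result, report the front-to-back difference within the NEMP1 sensor, reading the longer lifetime as relatively higher tension.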